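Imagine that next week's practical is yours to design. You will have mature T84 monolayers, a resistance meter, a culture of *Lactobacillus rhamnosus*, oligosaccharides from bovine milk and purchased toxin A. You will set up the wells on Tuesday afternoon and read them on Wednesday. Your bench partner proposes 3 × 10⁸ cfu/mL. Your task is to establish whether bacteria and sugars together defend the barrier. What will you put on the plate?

Protection by this pair rises and then falls as you increase the inoculum. It is substantial at 10⁴ cfu/mL, greatest at 10⁵, still substantial at 10⁶, and gone beyond 10⁷. We do not know why it goes, but your partner's dose would have you dismiss something that works.

So lay out tenfold dilutions from 10⁸ down to 10⁴, alongside the proposed dose, each with and without 5 mg/mL oligosaccharides. Put them straight onto the cells and leave out antibiotics. Wait 2 hours, then give about 20 hours of toxin, enough to leave unprotected wells a fifth of their resistance. Include toxin-only and sugar-only controls, a 20% MRS reference, and a check on carried-over broth.

Could you save wells by optimizing the bacteria alone? You would land a hundredfold too high. Could you skip the toxin? On the little evidence we have, even very heavy loads look harmless without it. And should yellow medium worry you? Protective cultures reach about pH 5.

Pick the density at which the challenged pair holds resistance best, confirm it, and use it.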